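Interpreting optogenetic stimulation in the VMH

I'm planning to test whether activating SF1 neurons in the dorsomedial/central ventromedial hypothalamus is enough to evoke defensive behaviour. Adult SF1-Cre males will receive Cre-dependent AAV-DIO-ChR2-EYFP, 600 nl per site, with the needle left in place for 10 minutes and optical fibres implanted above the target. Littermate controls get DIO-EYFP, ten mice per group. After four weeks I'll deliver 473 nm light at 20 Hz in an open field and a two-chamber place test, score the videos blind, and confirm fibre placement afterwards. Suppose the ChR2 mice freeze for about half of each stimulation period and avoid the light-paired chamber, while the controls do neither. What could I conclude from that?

Consider what a neuron near your needle experiences. A 600 nl injection will probably carry virus beyond the dorsomedial VMH, so ventrolateral neurons involved in mating and aggression may take it up too. In those cells, though, the opsin stays inverted unless Cre is present. Many expressed SF1 during development, which would matter in a reporter cross, but adult expression is largely confined to the dorsomedial and central VMH. Your virus arrives in adulthood and reads Cre activity from then on. To explain the result, stray recombination would have to put enough ChR2 into enough illuminated neighbours to drive strong freezing on their own. Sparse leak is unlikely to manage that, and you can check the EYFP distribution in your fibre-placement sections.

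An SF1 neuron, meanwhile, has four weeks to recover from surgery and accumulate ChR2. When the light comes on, it receives pulses at a rate ChR2 can support, along with slight warming. Warming or visible light could affect behaviour, but the EYFP mice experience both and neither freeze nor avoid the chamber.

You could conclude that activating SF1 neurons in the dorsomedial/central VMH is sufficient to evoke defensive-like freezing and place avoidance in adult males. The avoidance supports an aversive state over simple motor arrest, especially since immobility alone would tend to keep mice in the lit chamber. This would not show that the neurons are necessary for responses to natural threats, or that they normally fire in this pattern.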